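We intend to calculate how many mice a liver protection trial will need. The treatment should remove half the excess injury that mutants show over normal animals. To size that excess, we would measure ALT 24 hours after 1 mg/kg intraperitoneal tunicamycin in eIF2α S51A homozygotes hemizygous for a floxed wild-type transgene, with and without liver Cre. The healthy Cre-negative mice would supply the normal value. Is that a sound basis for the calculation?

No. Let M, R and H be mean ALT in Cre-positive homozygotes, Cre-negative homozygotes and Cre-negative heterozygous transgene carriers. The excess you want is

M − H = (M − R) + (R − H).

Your design measures only M − R, the effect of deleting the transgene in liver. That equals the full excess only if R = H under stress, which resting health cannot establish. At this dose, rescued homozygotes suffer extensive hepatocyte death and die within three days, while most heterozygous carriers survive.

For 80% power at a two-sided 5% level, each arm needs about n = 16σ²/δ² mice, where σ is the standard deviation among mutants and δ = (M − H)/2. If R already exceeds H at 24 hours, substituting R shrinks δ. Halving δ would quadruple n.

Therefore measure H in littermates, adding wild-type mice if haploinsufficiency is plausible. Report R separately, as a possible partial loss of function, and size the trial from M − H.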